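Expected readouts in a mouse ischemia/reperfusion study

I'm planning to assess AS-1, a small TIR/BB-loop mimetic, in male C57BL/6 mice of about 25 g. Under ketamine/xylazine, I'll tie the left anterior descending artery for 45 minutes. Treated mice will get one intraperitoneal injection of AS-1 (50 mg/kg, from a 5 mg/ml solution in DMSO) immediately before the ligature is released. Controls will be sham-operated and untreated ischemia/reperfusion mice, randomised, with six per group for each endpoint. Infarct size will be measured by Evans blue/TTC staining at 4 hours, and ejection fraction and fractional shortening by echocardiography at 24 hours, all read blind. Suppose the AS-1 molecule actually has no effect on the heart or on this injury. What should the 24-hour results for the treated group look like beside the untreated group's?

Let's work out what we are injecting. A 25 g mouse needs 1.25 mg, which at 5 mg/ml means 0.25 ml of neat DMSO. That is 10 ml/kg, or 11 g/kg, around the acutely lethal intraperitoneal range and roughly ten times a usual vehicle dose. Spread through about 15 ml of body water, those 3.5 mmol give over 200 mM.

DMSO scavenges radicals, so it could reduce the infarct measured at 4 hours. At this dose, however, toxicity should outweigh that benefit. We expect peritoneal injury, fluid shifts, haemolysis, hypothermia and circulatory depression, all in an anaesthetised mouse with a fresh infarct. The untreated controls receive none of this.

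So even with inert AS-1, we should not expect matching groups at 24 hours. Treated mice will probably be sicker, and some may die before echocardiography. Survivors will most likely have lower ejection fraction and fractional shortening, although altered loading and loss of the worst infarcts could mimic protection.

Before starting, we should reformulate to roughly 1 ml/kg DMSO or less, for example 50 mg/ml stock diluted tenfold in a compatible carrier if solubility permits, and add a matched vehicle ischemia/reperfusion group. Inert AS-1 should then match that group.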